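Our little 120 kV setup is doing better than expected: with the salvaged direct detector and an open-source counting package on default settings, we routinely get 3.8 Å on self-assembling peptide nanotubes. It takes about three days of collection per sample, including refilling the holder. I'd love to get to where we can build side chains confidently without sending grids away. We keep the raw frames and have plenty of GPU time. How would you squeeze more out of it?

I'd start by recounting your raw frames with settings fitted to your detector. At 120 kV, electrons tend to leave larger, more variable clusters than at the 200 or 300 kV that defaults often assume, so events can be split, merged or misplaced. In large clusters, weak charge, probably from backscatter, pulls the centroid away from the entry point. Any improvement applies to every dataset you've kept, and you only need about 3.2 to 3.3 Å for much easier side chain building.

Spend an afternoon recording darks, very sparse flat fields and a dose rate series. Set the threshold around four to five times the dark noise and group connected pixels into events. Use subpixel centroids for small events, but for those of about five or more pixels, spread the single count evenly over the footprint, which damps their high-frequency noise. If counts fall more than about 10% below linearity at your usual rate, dim the beam in future.

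The best rule and cutoff may differ on your sensor, so recount a few hundred movies, remaking the gain reference each time. Compare half-map FSCs with identical particles and alignments, since DQE from a beam stop edge can be too erratic. Then reprocess from motion correction onward, because better images also align better.

Your GPUs could also run a small neural network to locate each electron's entry point. That can beat centroiding, but it needs simulated training events that closely match your sensor, so try the simpler changes first.

Next, since recounting alone may not be enough, refine defocus, beam tilt and magnification anisotropy, polish the particles, and repeat. Classify segments by diameter and twist, because nanotubes often mix packings and a smaller, uniform subset can refine further. Test neighbouring helical symmetries too, since a wrong one can give a respectable FSC with unreadable side chains. Any beta strands should separate cleanly at 4.8 Å spacing.

Before collecting longer, refine an eighth, a quarter and half of your segments, keeping each tube within one half set. If resolution is still climbing, use image shift to collect more per refill, on thin ice at 0.6 to 1.2 µm underfocus. If it has flattened, extra days won't help much, and I'd try gold foil grids, longer settling after refills and assembly conditions that favour one tube type. Chromatic aberration may still limit you at 120 kV.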